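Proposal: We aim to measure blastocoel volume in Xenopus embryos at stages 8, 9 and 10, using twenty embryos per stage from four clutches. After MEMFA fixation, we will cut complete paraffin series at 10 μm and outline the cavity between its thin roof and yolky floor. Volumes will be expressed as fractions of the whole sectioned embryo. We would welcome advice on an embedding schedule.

Review: Overall shrinkage will occur to most reviewers, but using fractions largely allows for it.

More important is that one wall of the cavity is a thick, dense mass. Solvents may be replaced slowly in such material, however small the specimen, leaving it poorly supported for cutting. With a short clearing, alcohol probably persists in the yolk and bars the wax. Pieces lost from the floor would be traced as cavity, exaggerating its volume.

The schedule should specify overnight xylene, and the applicants should not be deterred by its name for making tissue brittle. It is reported to help at these stages, though by only one laboratory and for an unconfirmed reason. Use 70% ethanol for 24 hours, absolute ethanol and isopropanol for an hour each, xylene for 12–16 hours, and wax for one hour at 65°C. Inspect the roof and floor in spare siblings before committing the sixty embryos.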